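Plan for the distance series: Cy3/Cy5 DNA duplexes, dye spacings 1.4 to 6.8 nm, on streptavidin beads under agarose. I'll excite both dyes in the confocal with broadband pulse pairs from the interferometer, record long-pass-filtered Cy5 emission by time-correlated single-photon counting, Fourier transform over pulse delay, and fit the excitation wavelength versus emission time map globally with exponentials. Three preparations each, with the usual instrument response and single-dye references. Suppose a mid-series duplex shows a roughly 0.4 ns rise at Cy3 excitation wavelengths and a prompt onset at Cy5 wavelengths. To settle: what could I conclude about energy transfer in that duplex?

Directly excited Cy5 should emit promptly, whereas Cy5 fed by Cy3 should build up as the excited donor population decays. The question is whether anything else could produce that wavelength-dependent delay.

An instrumental artefact would need to delay the signal by hundreds of picoseconds only at donor excitation wavelengths. Optical dispersion and interferometer delays are far smaller, and both signals share the same emitter, filter and detector. The prompt Cy5 onset is therefore a good internal control. Cy3 leakage adds a prompt decay, which would mask a rise. Global fitting can create spurious negative amplitudes, but a 0.4 ns rise should be directly visible against a typical instrument response and the single-dye references.

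Transfer between neighbouring duplexes on a crowded bead could also contribute. At a mid-series spacing of roughly 4 nm, the partner dye should usually dominate, although dilution with unlabelled duplex would be worthwhile before extracting a precise distance.

The result would demonstrate Cy3-to-Cy5 energy transfer. The rise time reports the quenched donor lifetime, so its inverse, about 2.5 per nanosecond, is the transfer rate plus the donor's intrinsic decay rate. Efficiency is one minus 0.4 ns divided by the matched Cy3-only lifetime, giving roughly 60% if that lifetime is 1 ns.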